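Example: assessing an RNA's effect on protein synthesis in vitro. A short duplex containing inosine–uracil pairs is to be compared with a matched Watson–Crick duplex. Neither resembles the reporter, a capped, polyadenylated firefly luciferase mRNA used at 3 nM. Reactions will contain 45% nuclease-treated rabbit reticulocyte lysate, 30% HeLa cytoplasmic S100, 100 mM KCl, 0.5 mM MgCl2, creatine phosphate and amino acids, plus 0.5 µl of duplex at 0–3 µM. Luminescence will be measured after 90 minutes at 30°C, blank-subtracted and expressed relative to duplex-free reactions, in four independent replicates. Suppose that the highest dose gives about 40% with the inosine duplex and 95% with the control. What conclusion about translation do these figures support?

Luminescence at 90 minutes records accumulated active luciferase. If a conclusion of inhibited translation proved wrong despite good blanks and an inactive control duplex, the likeliest unseen step would be loss of the reporter mRNA specifically in reactions containing the inosine duplex. Background decay in the crude extract cannot do this, because it is shared with the reference reactions.

The extra decay would have to be substantial. To lower accumulated product to 40%, it must remove about 60% of the template available over the productive period, and must act early, since luciferase already made remains. There is no obvious route to that. The duplex has no sequence match with which to guide cleavage. Inosine-rich duplexes can themselves be cut in extracts, but this does not imply destruction of an unrelated capped, polyadenylated message. A short duplex is a poor activator of the OAS–RNase L pathway, and the fully paired control should be at least as effective. The micrococcal nuclease used to treat the lysate needs calcium, which has been chelated and is not added back. Decay is therefore possible but is the less likely explanation, whereas duplex in large excess over a 3 nM reporter could plausibly occupy RNA-binding proteins needed for translation.

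A second possibility is an inhibitor or RNase carried in with one duplex preparation. At only 0.5 µl per reaction it would need to be potent, and that is unlikely for oligonucleotides purified and annealed alike.

The figures support the conclusion that the inosine–uracil duplex inhibits translation of an unrelated mRNA in trans in this extract, by about 60% at the highest dose, while the matched duplex has essentially no effect. They do not identify the affected step or show that all messages respond. Measuring intact reporter during the incubation would confirm template stability, and ribosome gradients would then help distinguish initiation from elongation.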